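A marker is only known to be exclusive among the things someone has checked. Two items in my reading bring this home.

Immunologists use fluorescent bacterial capsule sugars to find the B cells that recognise them. With group B Streptococcus sugars, other B cells stain too, probably through receptors for sialic acid. Even demanding two colours of the same probe leaves the count inflated.

Genome mappers follow the silencing complex HUSH through one component, MPP8. That protein also binds independently, so a site can gain MPP8 while losing HUSH. It takes a second component, unique to the complex, to tell which has happened.

Both signals get booked to one source when there are several. Now for my own job.

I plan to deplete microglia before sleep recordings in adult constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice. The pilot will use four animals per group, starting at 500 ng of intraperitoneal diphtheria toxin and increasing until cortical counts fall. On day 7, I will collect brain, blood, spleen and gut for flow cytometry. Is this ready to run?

I am relying on two genes to be exclusive everywhere while inspecting only four tissues. Like the two-colour gate, a two-gene rule admits anything that meets both conditions. My equivalent of the extra B cells, or of MPP8 outside HUSH, is the lung interstitial macrophage, which actively expresses both. I could declare the depletion specific without seeing it, and no later gating would undo its death.

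The pilot needs revising. These cells go at 50 ng, about tenfold below the dose known to reduce microglia, and at that dose they recover by day 7. I will choose organs from a body-wide expression atlas, add 0, 50 and 150 ng groups, and harvest on days 1 and 3 as well. In lung, I will count interstitial macrophages separately from the abundant alveolar ones.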